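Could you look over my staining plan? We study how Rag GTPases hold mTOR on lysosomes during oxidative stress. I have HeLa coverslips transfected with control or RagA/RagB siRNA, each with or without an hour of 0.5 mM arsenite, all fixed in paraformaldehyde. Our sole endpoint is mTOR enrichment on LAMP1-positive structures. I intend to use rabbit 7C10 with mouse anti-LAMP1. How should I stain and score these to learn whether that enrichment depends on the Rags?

Your antibody pair suits the job. Arsenite complicates mTOR staining when you want to map both lysosomes and stress granules, because 7C10 can miss the granule pool. That question calls for a second antibody, such as sc-1549-R, on matched coverslips. Your only endpoint is lysosomal enrichment, which is what 7C10 reports, so go ahead with the standard co-stain.

1. Confirm RagA and RagB depletion by immunoblotting cells transfected in parallel. Include an mTOR knockdown coverslip if you have not yet checked staining specificity in your line.
2. Permeabilize all four conditions with Triton, block, and incubate with the same mixture of 7C10 and anti-LAMP1. Wash and apply cross-adsorbed secondaries. Prepare single stains to check bleed-through.
3. Choose fields in the LAMP1 channel and collect confocal images at fixed settings. Arsenite tends to gather lysosomes beside the nucleus, so make sure those clusters do not saturate the detector.
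4. Build the lysosome mask from LAMP1 alone. After background subtraction, divide mean mTOR intensity inside the mask by mean intensity in nearby cytoplasm. Use this ratio in preference to spot counts, since clustered lysosomes merge.
5. Average the cells within each independent experiment, then compare control and Rag-depleted samples separately for untreated and stressed conditions. If recruitment depends on the Rags, staining should become diffuse and the ratio should move toward one.
6. Check that LAMP1 structures are still readily segmented in depleted cells, so that a poor mask does not explain a lower ratio.

Describe the outcome as lysosomal mTOR enrichment. Keep that wording in the figure legend too, since this measurement does not establish intact mTORC1 or say where displaced protein goes. Your question requires no additional mTOR antibody.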